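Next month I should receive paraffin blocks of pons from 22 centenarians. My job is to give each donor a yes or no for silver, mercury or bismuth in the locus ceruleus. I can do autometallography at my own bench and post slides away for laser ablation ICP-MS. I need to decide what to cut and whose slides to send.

Everyone's slides need to go. If I let the stain choose, I'd miss carriers, since around half or more of unstained cases map one of these metals, usually silver. Nor can the maps choose, as stained cases sometimes map none. For double positives, I'll have only candidates for the metal in the grains, and I'll need a silver-removal control before calling them silver. I'll cut three consecutive sections per donor, stain the middle one, send one for mapping of the same side and keep the third for that control.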